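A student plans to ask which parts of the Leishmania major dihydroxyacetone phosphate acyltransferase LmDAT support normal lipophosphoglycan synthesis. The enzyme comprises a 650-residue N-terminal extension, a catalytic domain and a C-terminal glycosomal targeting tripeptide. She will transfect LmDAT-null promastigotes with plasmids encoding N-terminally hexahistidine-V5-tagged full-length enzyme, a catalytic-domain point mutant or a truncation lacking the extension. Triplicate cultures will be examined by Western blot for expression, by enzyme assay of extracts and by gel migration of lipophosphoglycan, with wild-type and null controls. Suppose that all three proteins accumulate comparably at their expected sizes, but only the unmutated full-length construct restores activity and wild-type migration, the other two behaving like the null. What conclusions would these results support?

Deletion mapping works best on modular proteins whose domains fold independently, and you don't know that LmDAT is one. Removing 650 residues could leave the catalytic domain misfolded or unable to assemble. Comparable bands at the expected sizes exclude poor accumulation, but they don't establish folding. This is a realistic possibility, although it would explain why the extension is needed without overturning that requirement. The point mutant could also misfold, but a single substitution is much less likely to do so, particularly at a conserved catalytic residue.

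Tagged rescue also assumes that the protein reaches its proper compartment, here the glycosome. The N-terminal tag leaves the targeting tripeptide free, and rescue by the full-length construct shows that the tag and plasmid expression are tolerated. Mistargeting alone is also a poor explanation for either mutant, because an extract assay supplies substrates directly and should detect an active enzyme in the wrong compartment.

The results would therefore support the conclusions that normal lipophosphoglycan synthesis requires LmDAT acyltransferase activity, and that the extension is needed both for that activity and for normal lipophosphoglycan. This fits the enzyme's role in starting the ether lipid pathway that supplies the lipophosphoglycan anchor. Loss of activity is enough to explain the truncation's phenotype, so she would have no evidence for a separate role of the extension, or for its direct participation in catalysis. Whether glycosomal targeting is required remains untested, since all three constructs retain the tripeptide.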